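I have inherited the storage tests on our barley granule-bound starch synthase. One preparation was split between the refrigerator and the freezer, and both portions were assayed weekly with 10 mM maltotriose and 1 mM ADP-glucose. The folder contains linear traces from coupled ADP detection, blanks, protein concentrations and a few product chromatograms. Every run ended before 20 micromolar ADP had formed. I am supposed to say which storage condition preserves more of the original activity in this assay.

Do I need to worry about the chains growing during the measurement? With this enzyme, that matters when products reach about eight glucose units, where activity rises roughly threefold and elongation appears to become processive. If I were inferring a mechanism from maltoheptaose, or following maltotriose for hours, I would need a longer acceptor for comparison and a model using the rate at each length.

But 20 micromolar ADP against 10 mM acceptor is just one transfer per 500 chains. Practically all the product will have four glucoses, far short of the transition, and the enzyme sees essentially unchanged maltotriose throughout. Each slope therefore measures the same reaction, and the ordinary comparison is sound.

I will fit the slopes, subtract the blanks, convert to ADP formed per minute and divide by the mass of protein. Then I will express each value as a percentage of the starting activity and plot it against storage time, with the replicate scatter. I will recommend whichever condition retains more, and label the result as activity on maltotriose.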